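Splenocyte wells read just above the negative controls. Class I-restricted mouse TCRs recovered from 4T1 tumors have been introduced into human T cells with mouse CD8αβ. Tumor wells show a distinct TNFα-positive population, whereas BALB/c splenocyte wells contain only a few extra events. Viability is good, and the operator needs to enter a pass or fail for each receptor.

The usual response is to dismiss those events as noise and pass the receptor. However, real recognition of normal cells may yield marginal TNFα alongside unmistakable degranulation, which likely has a lower activation threshold. Retest with CD107a as the main readout. Add its fluorescent antibody when mixing the cells, supply monensin and brefeldin A at one hour, and stain for TNFα at five hours. Fail any receptor for which either marker repeatedly exceeds its own background by three negative-control standard deviations. Never award a pass on TNFα alone.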